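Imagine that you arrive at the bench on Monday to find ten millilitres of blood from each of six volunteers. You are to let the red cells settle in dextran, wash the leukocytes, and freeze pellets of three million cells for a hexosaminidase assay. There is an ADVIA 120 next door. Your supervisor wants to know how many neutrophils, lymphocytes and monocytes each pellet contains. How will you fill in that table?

Most of you would copy the suspension's differential from the analyser. But this machine recognises neutrophils by myeloperoxidase, and even gentle isolation makes them release it. Some stain faintly enough to enter the monocyte gate. Suppose you have 50% neutrophils and 5% monocytes. If one neutrophil in ten crosses over, your monocytes double. That is only arithmetic, since the evidence comes from one laboratory and supplies no error rate.

So first, run the blood before adding anything, and record that as the donor's differential.

Second, isolate gently, with fixed timing and few spins.

Third, count the suspension in the baso channel, which examines nuclei and is unaffected. At twelve million cells per millilitre, your three million cells require 0.25 millilitres. Set aside the automated differential, however clean the report looks.

Fourth, and most importantly, identify the cells on a stained cytospin or by flow cytometry with lineage markers. Choose flow when monocytes matter, because a 400-cell count leaves about two percentage points of uncertainty either way.

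Fifth, multiply each fraction by three million and write down its source. A 5% monocyte fraction means 150,000 monocytes.

Can you use the whole-blood percentages to save money? After dextran you can, once cytospins or flow on your first donors show adequate agreement. For density-separated fractions, you cannot.

Now check your work by laying the blood and suspension plots side by side. Degranulation moves the neutrophil cloud left in the peroxidase plot while the baso pattern stays still. The baso polymorphonuclear fraction should approximate neutrophils plus eosinophils, although that channel cannot tell lymphocytes from monocytes.

When you assay the pellets, expect some lysosomal enzyme to have escaped too. Report activity per leukocyte, since leftover red cells contribute most of the protein, and read it beside your differential, because monocytes and granulocytes carry more activity than lymphocytes.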